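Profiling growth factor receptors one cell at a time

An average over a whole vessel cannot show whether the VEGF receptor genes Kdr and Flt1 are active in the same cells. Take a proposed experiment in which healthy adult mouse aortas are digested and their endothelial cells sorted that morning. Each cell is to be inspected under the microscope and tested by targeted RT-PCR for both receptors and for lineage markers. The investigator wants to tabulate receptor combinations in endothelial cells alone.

Such measurements arise by amplifying transcripts from whatever enters the well, with scarcer transcripts giving higher threshold cycles (Ct). In fresh mouse aortic endothelium, they include low levels of the smooth muscle marker Myh11 across the population, although its origin remains unsettled. An all-or-none purity rule therefore rejects the entire sample.

Run smooth muscle from the same digest for comparison, using intron-spanning primers throughout. Start with single cells positive for the controls Gapdh and Hprt and negative for unrelated markers such as leukocyte Ptprc. Graph Myh11 in the muscle and in candidates bearing endothelial Cdh5. Mostly negative candidates permit strict exclusion, while those overlapping muscle are ambiguous.

When weak positives form a separate group, try the average of the two median Cts as a dividing line, provided it sits in the gap. Keep candidates above that Ct or without Myh11, and note any conclusions altered by a shift of one or two cycles.

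Tabulate the receptors if the surviving population expresses endothelial Gpr116 and Eltd1 but little or no Lgr6 and Mrgprf, which the muscle cells should express. Otherwise, withhold it as ambiguous.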